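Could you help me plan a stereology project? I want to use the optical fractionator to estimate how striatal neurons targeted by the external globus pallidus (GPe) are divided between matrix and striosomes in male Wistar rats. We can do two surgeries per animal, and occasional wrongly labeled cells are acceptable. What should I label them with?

Use AAV1-Flpo in GPe at 7 × 10^12 vg/mL, then a Flp-dependent reporter in striatum one week afterward. Perfuse more than two weeks after that.

It is tempting to assume that you would just backfill the enormous striatal projection to GPe. That would label both compartments equally, yet this combination labels matrix almost exclusively, echoing the pallidal boutons. It probably moves forward across synapses, but backward uptake favoring matrix remains open.

Outcomes vary among laboratories, so validate your lot first. My suggested checks haven't been benchmarked against others.

In separate rats, label boutons anterogradely and inject 5% FluoroGold at the same coordinates, allowing FluoroGold at least four days. Include animals without Flpo, adding a second-color constitutive reporter in the dependent reporter's capsid. Define striosomes with mu-opioid receptor staining and compare equally sized samples, since fractionator totals favor the larger compartment. Test key connections optogenetically.

Change approach if you see leak, regional bias or a FluoroGold-like distribution. If the cells follow the boutons and the controls pass, start the stereology and report putative recipients.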